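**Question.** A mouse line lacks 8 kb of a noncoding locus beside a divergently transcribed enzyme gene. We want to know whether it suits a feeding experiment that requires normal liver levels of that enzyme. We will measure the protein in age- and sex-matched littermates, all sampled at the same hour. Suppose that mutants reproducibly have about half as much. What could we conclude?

**Model answer.** Daily rhythms affect many liver enzymes, but sampling time is matched.

A deletion can destroy several overlapping functions, making its effects easy to misattribute. Similarly, removing a fungal protein's long predicted export signal can prevent recognition by a plant receptor, possibly by taking other necessary residues. Here, terminators on either strand might be lost, allowing unannotated promoters to drive RNA into even a divergent neighbour. A claim about normal regulation would therefore need strand-specific coverage across the interval in both genotypes.

However, we are asking only whether these animals have normal enzyme levels. They would be deficient whether readthrough or lost regulation was responsible. We could accept the protein measurement without mapping transcripts, and reject the line for this experiment.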